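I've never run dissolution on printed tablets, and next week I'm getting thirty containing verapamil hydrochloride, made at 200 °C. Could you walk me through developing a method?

I'd start with USP apparatus 2 (paddles) at 50 rpm in 900 mL of degassed 0.1 M HCl at 37 °C, reading UV absorbance at 278 nm. Printed tablets often float, so have sinkers ready, or use baskets at 100 rpm if the polymer doesn't clog the mesh. Ask now for the polymer, dose, infill and intended release time, plus drug-free tablets and spare feedstock.

Before they arrive, prepare standards at about 10 to 80 µg/mL in each medium and check that filtering recovers at least 98%. Then weigh and measure every tablet. Allow three for assay, six for pilots, twelve for the main runs and nine in reserve.

Assay first, ideally by HPLC, because printed tablets can miss their nominal dose and UV alone may hide degradation from processing at 200 °C. Use HPLC for dissolution too if you find degradants or the placebo interferes.

Pilot with two tablets per condition, taking 5 mL at 5, 15, 30, 45 and 60 minutes, then 2, 4, 6, 8 and 24 hours. Replace it with warm medium, dilute samples into range and correct for the drug removed. If material mounds under the paddle, try 75 rpm.

Next, run six in acid and six in pH 6.8 phosphate, choosing times that cover the early rise, midpoint and at least 80% release. Verapamil becomes less soluble as pH rises, so confirm that 900 mL of buffer can dissolve three times the dose. For enteric or extended-release tablets, two hours in acid followed by buffer is more informative than buffer alone.

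Finish each run with 30 minutes at 200 rpm and assay any remnant to distinguish slow release from missing drug. If release stalls in buffer, repeat the solubility check with drug heated to mimic processing, and add surfactant only if it falls short. Heat can leave a hydrochloride less soluble, though verapamil may be unaffected. Aim for an RSD below 10% after the earliest points, checking weights and floating if it's higher. Store the tablets with desiccant and record their age, since printing can leave the drug amorphous and later crystallisation can shift the profile.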